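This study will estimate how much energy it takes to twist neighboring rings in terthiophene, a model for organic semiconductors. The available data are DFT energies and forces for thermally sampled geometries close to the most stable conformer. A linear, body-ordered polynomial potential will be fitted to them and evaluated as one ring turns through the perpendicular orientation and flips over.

Our one-body terms will equal the energies of free carbon, hydrogen and sulfur atoms, computed in their ground spin states with matching DFT settings. We will subtract these, atom by atom, and fit the uncentered remainder with forces, allowing no constant term.

Subtracting the dataset average would probably improve test errors marginally. However, it erases the molecule's binding well, and the unsampled perpendicular barrier could then emerge as a trough. Because this behavior is documented only sparsely, we will verify the ring flip with direct DFT points.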